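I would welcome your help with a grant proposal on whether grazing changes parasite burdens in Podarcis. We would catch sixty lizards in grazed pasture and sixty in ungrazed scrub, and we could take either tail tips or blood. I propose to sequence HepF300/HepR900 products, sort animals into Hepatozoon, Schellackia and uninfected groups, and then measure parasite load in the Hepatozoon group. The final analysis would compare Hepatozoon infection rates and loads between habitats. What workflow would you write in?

I would change how the groups are assigned. A lizard in your Schellackia group may also carry Hepatozoon, because these primers can give a clean eimeriorinid trace from a co-infection. Only a few Podarcis cases are known, so the frequency is uncertain. If Schellackia were commoner in pasture, hidden infections could make grazing look protective.

1. Take blood at both sites. Expect tail tips to yield about a third fewer Hepatozoon positives at the same DNA concentration.

2. Label every Schellackia or Lankesterella read "eimeriorinid present, Hepatozoon undetermined", regardless of trace quality.

3. Test those extracts, and those of every other lizard, by melt-curve qPCR with JM4_F/JM5_R. Your planned PCR misses around a quarter of the infections qPCR finds, which is far more than eimeriorinid reads account for, so the "uninfected" group needs testing too.

4. Put 2 µl of 10 ng/µl DNA into each 20 µl reaction. Use plasmid standards from 5 to 500,000 copies and a cutoff at cycle 35, and include a blank and a known Hepatozoon positive.

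5. Locate the Hepatozoon melt peak, near 81°C, with your own standard. Mixed infections show an additional peak roughly 1–2.5°C higher, which you should verify by sequencing.

6. Count an eimeriorinid carrier as co-infected if it gives the Hepatozoon peak or sequence. Amplification alone could come from the eimeriorinid. With neither result and working controls, record "not detected". Since light infections affect your rates, test a second extract from negative animals.

7. Compare loads using only Hepatozoon-positive samples that are not mixed. Both products fluoresce in a mixture, so its copy number would overstate Hepatozoon.

8. Keep the co-infected animals in the infection rates. For each habitat, calculate P/N to (P+U)/N, where P is the number positive, U the number unresolved and N the total. Claim a habitat difference in detected prevalence only if your statistical comparison holds however the unresolved animals are assigned.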